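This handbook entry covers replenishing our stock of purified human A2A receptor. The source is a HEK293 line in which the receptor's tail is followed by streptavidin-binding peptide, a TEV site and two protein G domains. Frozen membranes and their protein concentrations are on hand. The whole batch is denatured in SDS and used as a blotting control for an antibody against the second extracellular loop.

1. Keep the existing construct. This C-terminal cassette lowers agonist potency, so signalling experiments need it on the N-terminus. A denatured control only has to carry the epitope, and needs no cAMP testing.
2. Extract the receptor with 0.1–0.5% dodecyl maltoside, using 4–8 mg per mg of protein. Clarify to remove debris, then dilute to 0.1–0.2%.
3. Bind to IgG, cleave with TEV, bind to streptavidin and elute with biotin. Cleavage removes protein G, which could otherwise bind your blotting antibodies.
4. Blot beside an untransfected preparation to confirm the band's identity.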